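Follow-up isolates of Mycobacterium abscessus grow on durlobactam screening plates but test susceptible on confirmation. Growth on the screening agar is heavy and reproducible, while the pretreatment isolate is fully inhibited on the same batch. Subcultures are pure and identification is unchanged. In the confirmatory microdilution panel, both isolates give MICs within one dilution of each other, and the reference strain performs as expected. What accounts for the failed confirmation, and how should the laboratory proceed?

The likeliest explanation is acquired durlobactam resistance that your broth assay doesn't reveal. In M. abscessus, resistance can raise the agar MIC substantially while the broth MIC moves by one dilution or less, so repeating the panel won't settle it. The reason is unknown, but may involve the medium or surface growth. Reproducible growth beside an inhibited baseline isolate also argues against bad plates.

Confirm by agar dilution instead. Test both isolates and the reference strain together on Middlebrook 7H10 with twofold durlobactam dilutions from 1 to at least 128 mg/L, plus drug-free controls. Spot 15 µL at an OD600 of 0.05 and read after five days at 37 °C, validating the temperature and endpoint locally. Alongside this, consider the alternatives:

- Check that the screen and panel contain the same drugs, since a partner β-lactam could mask a durlobactam difference.
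- A resistant minority or slower growth may be missed in broth. Test colonies directly from the screening plate alongside the original culture, compare counts on drug and drug-free agar, and read again later, remembering that durlobactam decays during incubation.
- The screen may sit close to the MIC, where a one-dilution shift or a clumpy, heavier inoculum separates growth from inhibition. Use dispersed, counted inocula.

An independently repeated rise of fourfold or more at equal inocula supports reduced susceptibility, whereas a difference that disappears points to the screen. If it persists, sequence both isolates and refer them to a reference laboratory. Check relatedness and inspect ponA1, since losing this penicillin-binding protein can give exactly this pattern, although an intact gene doesn't exclude resistance.

Freeze early passages now, and tell the clinician that resistance is suspected and broth cannot exclude it, though the effect on combination treatment is unknown. Report MICs with the method and without a susceptible category, as durlobactam has no established breakpoints for M. abscessus.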